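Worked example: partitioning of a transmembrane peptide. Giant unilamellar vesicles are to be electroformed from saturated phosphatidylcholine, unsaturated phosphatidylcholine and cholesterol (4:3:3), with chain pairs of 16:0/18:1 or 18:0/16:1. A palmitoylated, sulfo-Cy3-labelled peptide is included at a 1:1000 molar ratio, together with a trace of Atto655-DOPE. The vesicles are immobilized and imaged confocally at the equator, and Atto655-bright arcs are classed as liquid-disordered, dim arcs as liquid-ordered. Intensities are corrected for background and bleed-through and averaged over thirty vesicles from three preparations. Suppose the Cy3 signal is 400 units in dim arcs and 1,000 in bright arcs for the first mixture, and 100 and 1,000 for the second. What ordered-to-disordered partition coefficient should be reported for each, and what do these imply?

At this dilution, Cy3 intensity is approximately proportional to peptide per unit membrane area, and the water-exposed dye should be similarly bright in both phases. The partition coefficient is therefore the ordered-phase intensity divided by the disordered-phase intensity.

The assignment of phases depends on Atto655-DOPE, whose two kinked oleoyl chains pack poorly among saturated lipids and cholesterol. Could changing chain lengths reverse its preference? It would have to favour a tightly packed stearoyl phase over a fluid unsaturated one, and two-carbon changes do not remove that packing penalty. The bright arcs are disordered in both mixtures.

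For 16:0/18:1, Kp = 400/1,000 = **0.40**. For 18:0/16:1, Kp = 100/1,000 = **0.10**.

Despite its palmitoylation, the peptide prefers the disordered phase in both, by 2.5-fold and tenfold respectively. At room temperature, −RT ln Kp gives transfer costs of roughly 2.3 and 5.7 kJ/mol. The fourfold stronger exclusion in the second mixture is consistent with its thicker, more tightly packed ordered phase accommodating the transmembrane helix less well.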